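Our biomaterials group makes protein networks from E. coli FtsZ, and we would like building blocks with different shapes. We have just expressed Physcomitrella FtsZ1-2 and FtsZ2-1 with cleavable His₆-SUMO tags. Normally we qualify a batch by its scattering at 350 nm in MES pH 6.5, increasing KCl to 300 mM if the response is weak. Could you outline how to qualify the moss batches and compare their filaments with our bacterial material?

Give the moss proteins their own buffer. Both aggregate at acidic and neutral pH, and your salt increase would also precipitate them, so a ruined batch could pass your scattering test. A stromal mimic is no safer a guide. Your E. coli protein can stay in MES.

Lyse the moss preparations in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Stay alkaline throughout, adding 0.5 mM GDP for tag removal. Titrate with KOH, since sodium is inhibitory.

Qualify each batch at 25 °C in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**, using 7.5 µM protein and 5 mM GTP. Accept it only if negative staining shows filaments that are absent without GTP. Look for straight bundles from FtsZ1-2 and thinner, mostly curved strands from FtsZ2-1.

Shape differences from your bacterial material could partly reflect the buffers. The solubility evidence is also only qualitative, so spin a small sample of any modified building block and measure what stays dissolved before scaling up.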